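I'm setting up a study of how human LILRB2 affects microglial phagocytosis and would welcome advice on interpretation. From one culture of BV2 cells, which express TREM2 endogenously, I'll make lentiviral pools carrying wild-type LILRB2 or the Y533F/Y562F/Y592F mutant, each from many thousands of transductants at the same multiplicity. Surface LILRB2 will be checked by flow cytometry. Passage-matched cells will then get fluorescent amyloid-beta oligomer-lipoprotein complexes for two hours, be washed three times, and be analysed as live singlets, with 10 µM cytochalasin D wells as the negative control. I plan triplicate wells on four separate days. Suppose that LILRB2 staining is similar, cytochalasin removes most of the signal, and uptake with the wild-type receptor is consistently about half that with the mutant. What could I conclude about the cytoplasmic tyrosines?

Your first handling step, lentiviral transduction, can disrupt genes and activate microglia, so I considered whether the pools might end up with different TREM2 levels. However, thousands of integrations average out, and both pools share a parent culture, viral dose and passage history. A chance difference big enough to halve uptake is unlikely. If wild-type LILRB2 itself lowered TREM2, that would be part of its tyrosine-dependent effect.

The complexes also stick to membranes, including to LILRB2 itself, and three washes won't remove everything. But surface receptor levels match and cytochalasin removes most of the signal, leaving too little surface material to explain a twofold gap. Cytochalasin also blocks macropinocytosis, so it identifies actin-dependent uptake broadly.

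The label may dim in acidic compartments, but both pools get the same cargo, and a twofold difference in processing within two hours is less likely than reduced entry.

You can conclude that LILRB2 restrains uptake of these complexes in BV2 cells through one or more of Y533, Y562 and Y592, consistent with inhibitory ITIM signalling. The comparison doesn't identify which tyrosine matters, establish TREM2 as the target, or show that the mutant is completely inactive, which would need an empty-vector pool.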